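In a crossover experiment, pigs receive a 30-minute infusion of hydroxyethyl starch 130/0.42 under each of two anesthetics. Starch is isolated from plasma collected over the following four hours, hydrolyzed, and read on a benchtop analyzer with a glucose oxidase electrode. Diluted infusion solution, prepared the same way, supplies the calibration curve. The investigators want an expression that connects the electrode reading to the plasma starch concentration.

Let C be concentration and DS the substituted fraction of glucose units. The electrode detects only unsubstituted units, so its signal follows C(1 − DS). Calibration at 0.42 therefore reports C(1 − DS)/0.58. Cleavage and clearance operate throughout dosing, producing most of the rise in DS before sampling starts. If DS reaches 0.52, C is 0.58/0.48, or about 1.2, times the reported value. Total glucose avoids this factor, so measure every hydrolysate and standard with o-toluidine. Expect roughly 15–30% more from the first sample onward, but check with paired readings because evidence is limited.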